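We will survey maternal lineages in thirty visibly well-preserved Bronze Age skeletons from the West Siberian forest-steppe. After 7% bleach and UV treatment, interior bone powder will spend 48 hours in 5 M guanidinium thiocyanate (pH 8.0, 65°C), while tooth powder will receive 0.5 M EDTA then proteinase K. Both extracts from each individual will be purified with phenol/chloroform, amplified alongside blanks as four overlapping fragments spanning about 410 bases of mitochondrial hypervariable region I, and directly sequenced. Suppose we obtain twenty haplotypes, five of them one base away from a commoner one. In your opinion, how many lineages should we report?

The obvious count is twenty, since real mitochondrial haplotypes often differ by one base. Cytosine deamination or polymerase errors could mimic the five close variants, particularly if amplification began from very few molecules. However, direct sequencing reads the majority base, so scattered errors mostly disappear, and good preservation makes very low template numbers less likely. An early error could still dominate one reaction, but it would have to recur at the same position in the separately extracted bone and tooth to pass as inherited. That is unlikely for one individual, let alone five. With bone and tooth sequences agreeing, report twenty lineages, including the five single-base neighbours.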